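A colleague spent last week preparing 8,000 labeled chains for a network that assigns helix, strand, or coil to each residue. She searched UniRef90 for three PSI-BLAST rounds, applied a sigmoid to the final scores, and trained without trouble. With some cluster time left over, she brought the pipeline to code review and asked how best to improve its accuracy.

Adding a fourth and fifth round is the tempting next step, but accuracy can fall with each one. The likely reason is that newly recruited distant homologs differ from the query in local structure. The review therefore recommends going back to the profiles built from the first and second rounds' hits and concatenating them into 40 features per residue. That may gain a point or two. Dropping the sigmoid, which makes strong scores look alike, may add a little. Experience elsewhere varies, so she should validate each change against her current inputs over several seeds.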